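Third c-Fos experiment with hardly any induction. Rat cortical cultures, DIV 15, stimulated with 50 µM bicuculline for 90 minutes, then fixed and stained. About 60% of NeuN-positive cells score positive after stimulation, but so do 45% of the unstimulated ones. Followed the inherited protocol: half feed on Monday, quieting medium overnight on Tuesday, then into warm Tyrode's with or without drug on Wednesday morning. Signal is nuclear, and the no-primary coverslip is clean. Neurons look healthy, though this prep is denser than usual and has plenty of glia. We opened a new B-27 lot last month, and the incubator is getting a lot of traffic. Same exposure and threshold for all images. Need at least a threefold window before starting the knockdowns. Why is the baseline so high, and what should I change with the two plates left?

Your Wednesday solution change is probably stimulating the controls. Check what is in the quieting medium. If it contains TTX, APV or CNQX, removing it releases rebound firing in a network sensitised overnight, and 90 minutes later is just when c-Fos protein peaks. Even without blockers, a full change into Tyrode's can induce it, especially if magnesium is low.

The next candidate is spontaneous bursting in this dense prep, which would need overnight silencing now and sparser plating later. Third, your threshold may count weak basal staining as positive, so compare nuclear intensity distributions in your existing images. The B-27 lot and incubator traffic rank well below these.

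Use the first plate to separate the causes, with two or three coverslips per condition. Quiet three sets as usual, then fix one straight from the medium, move one into Tyrode's, and move one into Tyrode's with 1 µM TTX. Leave three more sets in their conditioned medium without quieting, and give them nothing, vehicle or 50 µM bicuculline from a 100-fold stock. Fix at 90 minutes. Avoid feeding for 48 hours beforehand, and work quickly on a warm surface.

If the directly fixed cells are low and Tyrode's raises them, the switch is responsible, and suppression by TTX shows that it acts through firing. Provided the vehicle wells are low, run the second plate by simply adding bicuculline to conditioned medium. If induction is weak, include 250 µM 4-aminopyridine.

If untouched cultures are also high, silence the second plate overnight with 1 µM TTX and 100 µM APV, leave both on, and stimulate with isotonic KCl at 55 mM final. Bicuculline won't work under TTX. KCl bypasses synapses, though, so it only suits knockdowns acting downstream of calcium entry.

With 60% responding, you need a baseline of 20% or less. Confirm that window with your control knockdown vector too, since delivery can raise basal c-Fos.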